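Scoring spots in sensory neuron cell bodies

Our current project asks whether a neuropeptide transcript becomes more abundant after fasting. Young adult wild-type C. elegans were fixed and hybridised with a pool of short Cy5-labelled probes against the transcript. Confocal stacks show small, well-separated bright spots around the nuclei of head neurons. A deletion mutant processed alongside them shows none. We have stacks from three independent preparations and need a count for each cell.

The signal comes from dye-labelled probes applied after fixation, in animals that make no fluorescent protein. That settles which controls are needed.

1. Check the source of the fluorescence, because some tags make their own spots. In living worm neurons, mNeonGreen alone can form largely immobile foci, strongly when overexpressed and faintly at single copy. Reducing the dose or moving the tag may not remove them, so its fusions require a tag-only strain and comparison with monomeric EYFP, which remains diffuse. With no protein tag present here, neither strain is needed.

2. Set the detection threshold using the stained samples and the deletion mutant. The mutant lacks the target, so it shows the level of background and nonspecific binding.

3. Outline each cell and count spots in three dimensions, so that a spot spanning several slices is counted once. Score nuclear transcription sites separately, since they can contain several transcripts.

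4. Compare fed and fasted animals within each preparation, because hybridisation efficiency varies between batches. Report the result as transcripts per cell.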